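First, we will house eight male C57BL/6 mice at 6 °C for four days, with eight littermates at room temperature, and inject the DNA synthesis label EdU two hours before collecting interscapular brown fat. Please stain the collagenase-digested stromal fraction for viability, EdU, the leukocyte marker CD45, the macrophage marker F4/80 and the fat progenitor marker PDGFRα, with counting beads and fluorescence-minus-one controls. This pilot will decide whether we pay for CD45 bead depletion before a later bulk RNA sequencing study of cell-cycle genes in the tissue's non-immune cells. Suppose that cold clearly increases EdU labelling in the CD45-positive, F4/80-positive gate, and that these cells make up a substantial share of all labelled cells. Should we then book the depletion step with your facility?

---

The pilot matters because dividing leukocytes and dividing stromal cells express essentially the same cell-cycle genes. Once their RNA is pooled, the source of a cold-induced rise cannot be recovered. The question is therefore whether the labelled events are really leukocytes that would accompany the sequencing sample.

The label could have been acquired elsewhere, since monocyte precursors divide in marrow and then enter tissues. Two hours, however, leaves little time to finish DNA synthesis, divide, emigrate and settle in fat. Labelling through engulfment is similarly constrained, because another cell would have to incorporate EdU, die and be eaten within that window. Neither route is likely to explain a substantial share of labelled cells.

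Digestion and flotation then remove mature adipocytes and recover the remaining cell types unequally, so the measured share may differ from that in intact tissue. Bead depletion also requires a cell suspension, though, so the pilot samples the same kind of material that would reach the column. Counting beads will help distinguish more labelled macrophages from a shift in proportions.

At staining, macrophage autofluorescence could mimic EdU, but the fluorescence-minus-one controls reveal that background. A dividing progenitor stuck to a macrophage could also enter the gate, and depletion would then discard a wanted cell. Routine singlet gating removes most such pairs, and the PDGFRα stain would expose progenitors among the remainder. Some F4/80-positive cells may be eosinophils or monocytes, but that changes nothing, since CD45 beads remove those too.

Finally, the labelled cells are in S phase and therefore rich in the very transcripts being studied. If they form a substantial share of dividing cells and increase with cold, their contribution will differ between groups and will not cancel in the comparison.

Yes, book the depletion step if the pilot gives that result. It would be strong evidence that leukocytes could distort the cell-cycle signal attributed to non-immune cells, and removing CD45-positive cells addresses that problem directly.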